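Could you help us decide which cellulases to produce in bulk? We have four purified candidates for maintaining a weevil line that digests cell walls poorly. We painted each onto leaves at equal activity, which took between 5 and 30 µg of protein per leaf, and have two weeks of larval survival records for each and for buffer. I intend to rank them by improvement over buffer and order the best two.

Your treatments differ sixfold in protein mass. Larvae that struggle to open plant cells can live partly on surface protein, so your weakest enzyme could rank highly just because you applied more. Hold the order, since buffer comparisons cannot separate feeding from catalysis.

Repeat the assay with buffer and three groups per candidate: active enzyme, boiled enzyme and albumin, all at that candidate's mass. Keep the wetting agent constant, verify inactivation, and confirm that the active enzymes work in the gut.

Expect the protein controls to land between buffer and active enzyme. If you anticipate 40% and 90% at the extremes, plan on 65%, which takes about 60 larvae per group before allowing for shared cages. Separating similar candidates will take more. The protein effect has little evidence behind it across species, so pilot albumin at 5 and 30 µg first.

Using a Cox model clustered by cage, rank candidates by their advantage over their own boiled controls. Albumin versus buffer then tells you how much of the rescue a cheap protein could supply.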